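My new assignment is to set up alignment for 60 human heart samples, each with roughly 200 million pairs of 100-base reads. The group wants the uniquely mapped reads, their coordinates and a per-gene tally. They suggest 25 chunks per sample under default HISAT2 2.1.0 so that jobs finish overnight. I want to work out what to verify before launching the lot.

My instinct is to check the alignment rate, but chunking raises that by less than 0.1 percentage point while changing the very reads I must deliver. Some multimappers get reported as unique. At 25 chunks, that means 1–2% more unique reads and up to about a tenth fewer secondary alignments. Fewer than 1% of unique reads also move.

I mustn't call that an improvement. HISAT2 reuses junctions learned from earlier reads, so every chunk builds its own collection. Perhaps chunks miss real junctions that offer alternative placements, or perhaps a full run collects false ones. Neither idea has been tested, and neither output is my ground truth.

First, I'll choose a heart sample of typical depth and quality, and fix the version, index, options and threads per process.

Second, I'll align it in full twice to learn how much repeat runs differ. I'll also align it in 25 chunks, keeping mates together, and merge those.

Third, I'll compare unique reads, secondary alignments, coordinates and the per-gene tally. This is the step that matters most, since I can't predict the tally's response from the overall shift. It will tell me whether chunking affects our work, though not why. If the differences are within repeat variation or too small to matter to the group, I can launch all 60 as proposed.

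Fourth, if they do matter, I'll try `--no-temp-splicesite` and pass one trusted junction file to every run through `--known-splicesite-infile`. This targets both possible explanations but isn't a validated cure, so I'll repeat the whole comparison under those options.

Fifth, I'll compare spliced reads from the new runs with the default full run. The new runs might match each other while both missing junctions absent from my file.

If the gap is negligible and the junctions we need remain, I'll launch in chunks with the new options. If either test fails, I'll book longer jobs and align every heart sample in full with defaults.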